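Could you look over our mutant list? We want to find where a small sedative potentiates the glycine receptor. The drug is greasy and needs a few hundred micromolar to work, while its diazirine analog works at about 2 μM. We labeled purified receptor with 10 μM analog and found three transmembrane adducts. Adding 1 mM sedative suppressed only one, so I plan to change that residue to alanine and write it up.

Your analog is roughly a hundred times more potent than the sedative, which could cancel your hundredfold excess. Potency is only a rough guide to affinity, but suppose the dissociation constants are 2 and 300 μM. The labeling left at a shared site would be (1 + 10/2)/(1 + 10/2 + 1000/300), or about two thirds. Your other two adducts are therefore unresolved, although either could prove nonspecific.

Run the analog from about 0.3 to 100 μM and plot the labeled fraction of each peptide. Look for early labeling that levels off. Then repeat the competition in replicate at the lowest measurable analog concentration, knowing that a real site may still resist.

Keep the protected site on top if it labels at low concentration. Pursue the others if they also label reproducibly there and a structure, simulation or functional result supports a pocket.

Choose substitutions by docking both molecules in the potentiated conformation, since the sedative may bind one or two helical turns from the adduct. Record glycine responses and potentiation for each mutant. If some potentiation survives, return to the unresolved sites.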